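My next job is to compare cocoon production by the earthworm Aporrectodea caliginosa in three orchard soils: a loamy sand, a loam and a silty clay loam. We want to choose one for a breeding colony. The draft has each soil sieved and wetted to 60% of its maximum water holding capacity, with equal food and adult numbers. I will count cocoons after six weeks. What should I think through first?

The spread of textures stands out, because 60% of capacity will mean a different suction in each soil, possibly far higher in the finest. High suction suppresses reproduction in some earthworms, so I could reject a good soil merely for being too dry.

I will measure dry bulk density and retention in triplicate at vessel packing, from pF 0 to at least 2.5, and fit van Genuchten curves. Volumetric water content at the chosen suction, times water density, divided by dry bulk density, gives grams of water per gram of dry soil.

My first candidate is pF 1.6 (−40 hPa), which can take roughly 65–80% of capacity. It gives valid controls with Eisenia fetida, though it has not been shown to beat 60%. Its suitability for A. caliginosa is not established. I will therefore pilot eight vessels per soil at each moisture, using one worm batch and watching aeration in the sand. If the worms do at least as well at pF 1.6, I will compare the soils there. Otherwise I will check aeration and compaction, and pilot another shared suction.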